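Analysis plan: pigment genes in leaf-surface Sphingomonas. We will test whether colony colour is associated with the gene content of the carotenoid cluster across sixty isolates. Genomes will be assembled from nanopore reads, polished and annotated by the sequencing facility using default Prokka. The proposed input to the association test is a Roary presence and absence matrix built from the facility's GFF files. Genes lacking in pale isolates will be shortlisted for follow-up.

Cluster gene content will be scored from unannotated assemblies, with antiSMASH calling the genes for all sixty isolates. Roary can group only the genes it receives, and default Prokka withholds those that overlap a predicted RNA on either strand. A tRNA call inside a pigment gene thus becomes an absence in the matrix. If related isolates share both that call and a colour, the false absence could pass for an association.

Each assembly will be processed as follows:

`antismash --taxon bacteria --genefinding-tool prodigal --output-dir isolate_id isolate_id.fasta`

Reference strains will receive identical treatment. We will group the cluster proteins by similarity and gene order, and verify empty cells by tblastn against the corresponding assembly. Facility locus tags will be joined afterwards by coordinates and strand.

Such overlaps may or may not occur in this collection. Where the new calls reveal a gene with close homologues that the GFF omits, it will be entered as present and the disagreement logged. The association test will use this rebuilt matrix.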